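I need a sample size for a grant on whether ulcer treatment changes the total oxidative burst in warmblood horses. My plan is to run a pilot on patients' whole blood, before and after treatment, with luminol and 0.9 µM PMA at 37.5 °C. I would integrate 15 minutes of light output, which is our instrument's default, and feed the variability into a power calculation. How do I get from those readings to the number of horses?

First lengthen the pilot runs to 90 minutes, reading every 5 minutes and continuing if any curve has not turned downward. Such blood peaks at around 50–60 minutes, so a 15-minute integral misses most of the output and would give you the variability of the wrong quantity.

Subtract buffer controls, integrate over a common window, and find the standard deviation, s, of the within-horse changes. For 80% power at a two-sided 5% level, you need roughly 8(s/d)² + 2 horses, where d is the smallest change worth detecting. Base the grant on those longer curves.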